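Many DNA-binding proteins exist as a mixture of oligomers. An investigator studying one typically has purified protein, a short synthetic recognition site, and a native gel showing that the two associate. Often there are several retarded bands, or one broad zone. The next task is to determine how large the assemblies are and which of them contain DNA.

Native mobility cannot reliably supply mass, because it also reflects shape and charge. Glutaraldehyde fixation followed by SDS-PAGE sizes oligomers, but is easily dismissed as a way to detect bound DNA, since the fixative reacts poorly with duplexes. In fact, a 20 bp duplex can accompany mildly fixed p53 through a cold SDS gel. With labelled DNA, one separation answers both questions.

Begin by tagging specific and nonspecific duplexes with different infrared dyes. Titrate fresh glutaraldehyde between 0.01% and 0.5%, selecting a low concentration that preserves the native oligomer, as overfixation distorts migration. For p53, use 0.025%.

Allow up to 2.5 µg protein and up to 250 ng DNA to associate in 50 µl for 15 minutes at 25°C, and fix for a further 20 minutes. Add SDS sample buffer, omitting heat as a precaution. Electrophorese on a 4–12% MOPS SDS gel at 150 V and 4°C until the 50 kDa standard has covered three-quarters of the gel, roughly 3.5 hours. Free probe may run off. Record the dyes, stain for protein, and overlay the images.

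A band's position indicates the oligomer, since each duplex adds only about 12 kDa, and its dye indicates DNA. Labelled p53 tetramers appear near 260 kDa, with multiples every 200–250 kDa. Even nonspecific DNA labels the single tetramer, so assess specificity by competing the probes in one lane and dividing double-tetramer dye by single-tetramer dye. This ratio approaches 0.6 for a good site and is a quarter or less for nonspecific DNA. Protein alone and a binding-defective mutant should yield unlabelled ladders.

The evidence extends only to human and mouse p53, so test other proteins with fixed, unfixed and probe-only lanes. Whether the DNA is bonded or trapped is unknown, as is the proportion retained, and intensities therefore cannot provide affinities. Stoichiometry and geometry need support from native gels and, where necessary, electron microscopy.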